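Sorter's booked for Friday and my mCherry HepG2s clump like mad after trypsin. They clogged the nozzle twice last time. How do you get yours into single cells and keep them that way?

Use Accutase, DNase and a last-minute strain. Harvest at 60 to 70% confluence, rinse twice with calcium-free PBS and digest for 10 to 15 minutes at 37°C (TrypLE also works). Don't tap the flask, as that releases sheets. Pipette with a P1000 until you see singles under the microscope.

Spin at 150 g for five minutes, then give them 10 minutes in 100 µg/mL DNase I in HBSS with magnesium, without EDTA. Wash into calcium-free PBS with 1% BSA, 2 mM EDTA and 25 mM HEPES, at 2 to 3 million cells/mL.

Keep them on ice, strain through 35 to 40 µm mesh just before loading, and request the 100 µm nozzle, or 130 if available. Bring spare strainers and buffer so you can dilute and refilter if the event rate stutters.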